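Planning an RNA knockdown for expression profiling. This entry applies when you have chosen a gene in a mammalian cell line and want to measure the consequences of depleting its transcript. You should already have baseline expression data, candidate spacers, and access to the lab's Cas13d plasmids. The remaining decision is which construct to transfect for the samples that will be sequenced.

Most people would take the strongest enzyme that leaves RNA intact. However, target-bound DjCas13d can cut bystanders and dysregulate hundreds of genes while rRNA appears normal.

1. Rank your target by baseline expression, because plentiful targets activate more enzyme. Consider the top 5% risky, although no threshold guarantees safety.
2. Use hfCas13d for those targets, because it usually gives similar knockdown with far fewer side effects. Either variant may suit scarcer targets.
3. If depletion is poor, change guides first. Lowering the DjCas13d dose is unreliable, since even weak activity can distort expression.
4. Test locally, because other labs report mixed outcomes. For each enzyme, measure an untargeted fluorescent reporter at 24 to 48 hours and divide the targeting signal by the non-targeting signal. Reproducible values under one suggest collateral cleavage, while normal values cannot exclude it.
5. Spend scarce libraries on hfCas13d with targeting and non-targeting guides, since extra DjCas13d replicates only make artifacts more significant.
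6. Validate key hits without Cas13, because even hfCas13d can cut bystanders with extremely abundant targets.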